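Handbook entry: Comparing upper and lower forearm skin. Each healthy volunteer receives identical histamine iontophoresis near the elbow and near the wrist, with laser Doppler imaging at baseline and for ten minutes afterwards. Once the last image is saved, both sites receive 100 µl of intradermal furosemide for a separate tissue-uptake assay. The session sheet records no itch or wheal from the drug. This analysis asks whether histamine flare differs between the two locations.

1. Read the order of events, because it determines which controls are needed. An injection given before or during imaging can add flare even when itch and wheal are absent. In round terms, 100 µl of saline contributes 3 cm², and including 1 mg furosemide contributes 3–4 cm² more. A pretreatment therefore needs imaging on its own. Here the injection follows the final scan and cannot have affected it, so proceed with the standard analysis.
2. Give each location a threshold equal to its baseline pixel mean plus two standard deviations, because resting flow varies along the arm.
3. Multiply the number of connected pixels above threshold by the area of one pixel. This expresses every flare in the same units.
4. Compare elbow and wrist within volunteers at matching times, and give a confidence interval. Subtract no injection background, since these images contain none.
5. Revisit this entry if the injection is moved earlier. Its reported effects vary among laboratories, so verify their size with unchallenged drug and saline sites.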